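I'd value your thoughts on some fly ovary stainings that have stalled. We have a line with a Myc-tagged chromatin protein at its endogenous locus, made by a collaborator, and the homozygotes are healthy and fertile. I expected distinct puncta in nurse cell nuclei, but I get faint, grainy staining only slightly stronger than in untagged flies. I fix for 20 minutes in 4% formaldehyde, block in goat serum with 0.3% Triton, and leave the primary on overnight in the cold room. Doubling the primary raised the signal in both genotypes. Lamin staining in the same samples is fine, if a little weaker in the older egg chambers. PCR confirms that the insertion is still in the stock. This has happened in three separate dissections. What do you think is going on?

Most likely there is too little tag to detect at endogenous levels. Doubling the primary raised both genotypes, so you need more specific signal and less background. I'd consider these causes in order:

1. Detection is too insensitive. Ask your collaborator how many Myc copies there are, since a single one often stains poorly, especially with 9E10. Try 9B11 at about 1:1,000, preabsorbed overnight on fixed untagged ovaries, and add tyramide amplification if needed.
2. Fixation is masking the epitope or limiting access to chromatin. The weaker lamin in older chambers suggests a modest contribution. Tease the ovarioles apart, fix for 10 minutes, permeabilise in 1% Triton for an hour and leave the primary on for two nights.
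3. The protein is scarce or diffuse in nurse cells. Their chromosomes disperse after about stage 5, so puncta may be clearest in younger chambers.

Next time, compare the two fixation protocols with the new antibody, using homozygotes and untagged flies, and run an ovary western alongside. Improvement with shorter fixation points to access, while a clean band with persistently faint staining favours amplification. If there is no band even after immunoprecipitation, sequence the insertion, because PCR doesn't show that the tag is in frame.

Should staining remain marginal, use an antibody against the protein itself or retag with GFP or 3xHA.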